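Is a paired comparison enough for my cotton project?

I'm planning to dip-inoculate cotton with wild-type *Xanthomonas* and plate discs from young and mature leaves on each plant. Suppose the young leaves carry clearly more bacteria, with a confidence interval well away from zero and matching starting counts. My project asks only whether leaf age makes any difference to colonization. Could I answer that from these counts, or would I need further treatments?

Best answer: Yes, those counts would answer it, and the ordinary paired analysis is right.

Extra treatments matter when a virulent strain gives similar counts at both ages and someone wants to infer similar resistance. In Arabidopsis Col-0, wild-type *Pseudomonas* DC3000 can do that while a coronatine-deficient mutant grows better in young leaves. Not every lab gets the same outcome, so people in that position should run both strains and check for themselves.

In your scenario, the wild type already displays the difference, and its existence is all you're asking about. That also fits what is known for dip-inoculated cotton, where wild-type *Xanthomonas* colonizes young leaves more heavily. An attenuated strain would double your plating to answer a question you had already settled.

Convert the counts to log₁₀ CFU/cm² and subtract mature from young within each plant. Average those differences and calculate a 95% confidence interval, using plants as replicates. With the clear result you describe, report greater colonization of young leaves under your conditions, and stay with the one strain.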